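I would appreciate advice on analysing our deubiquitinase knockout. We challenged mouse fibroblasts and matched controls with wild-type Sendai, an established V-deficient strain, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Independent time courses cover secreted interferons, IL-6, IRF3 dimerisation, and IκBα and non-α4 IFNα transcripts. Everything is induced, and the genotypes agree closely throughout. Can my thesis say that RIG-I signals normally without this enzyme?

The usual approach is to read equal interferon as evidence that a protein is unnecessary. Its weakness appears when wild-type Sendai is the sole stimulus, because a partial contributor can be lost without changing the interferon response to that virus. Your experiment already includes an antagonist-deficient strain, an unrelated virus and RNA free of viral proteins. It also follows NF-κB and IRF7 alongside IRF3. That concern therefore does not apply, and the ordinary reading is sound.

Plot each readout against time, separately for each stimulus. Calculate knockout-to-control ratios within each independent experiment, and give confidence intervals so that readers can see how large a defect you could have missed. Include the unstimulated controls and your confirmation that the enzyme is absent. You need no additional stimuli, and there is no defect to rescue.

Then write that the deubiquitinase is dispensable for RIG-I signalling in these fibroblasts under the conditions tested. Note in the discussion that redundancy, or a role in another cell type, remains possible.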